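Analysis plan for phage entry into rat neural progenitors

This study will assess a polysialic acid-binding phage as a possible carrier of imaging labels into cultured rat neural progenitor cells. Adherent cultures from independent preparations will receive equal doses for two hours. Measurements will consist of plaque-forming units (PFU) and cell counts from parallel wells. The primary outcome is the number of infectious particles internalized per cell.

Surface phage would inflate this outcome and will be removed by receptor competition. Acid stripping will not be used because it can be both incomplete and injurious, nor will protease stripping, which spares some infectious particles.

Rinsed cultures will undergo three incubations of five minutes at 37 °C, each in new medium supplemented with polysialic acid at 1 mg/mL. Five PBS washes will precede harvest. Each lysed sample will have an unlysed counterpart with otherwise identical handling, and the outcome will be calculated as (lysed PFU − unlysed PFU) / cell number.

Both titers will be reported. Unless the unlysed titer is a small proportion of the lysed titer, the run will be repeated with additional competition.

Because the procedure's support comes from one neuroblastoma line, it will be validated in progenitors beforehand. Cultures loaded at 4 °C must return to background after stripping, morphology must be preserved, and the phage must tolerate the lysis conditions. Estimates will be described as infectious phage present at harvest, since particles inactivated within cells go uncounted.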